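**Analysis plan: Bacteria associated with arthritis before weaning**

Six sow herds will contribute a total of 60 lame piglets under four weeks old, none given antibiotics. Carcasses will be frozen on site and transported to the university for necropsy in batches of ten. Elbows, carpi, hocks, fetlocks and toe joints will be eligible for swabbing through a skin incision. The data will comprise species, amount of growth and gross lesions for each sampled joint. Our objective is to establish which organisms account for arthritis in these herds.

The customary approach is to sear the skin and attribute whatever grows to the joint, but searing does not reliably sterilize a thawed carcass. Surviving skin organisms can obscure pathogens and exaggerate the role of *Staphylococcus hyicus*. Our principal safeguard will therefore be 70% alcohol applied before flaming, with control joints to gauge the contamination that persists.

**Collection**

1. Piglets will be thawed at refrigerator temperature, and joint sampling will precede evisceration.
2. A grossly normal contralateral joint, where available, will be sampled first, followed by the two most abnormal joints.
3. Each site will be freed of dirt and disinfected with 70% alcohol.
4. After evaporation, and removal of bottles and wipes, it will receive 2–4 seconds of Bunsen flame.
5. A separate sterile blade will be used for each incision, and the swab will touch only the joint interior, including the synovial membrane.
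6. Swabs will travel in Amies medium on the day of collection. Joints will then be fully exposed and their lesions documented.

**Quality monitoring**

Beginning with batch one, we will compute the mixed-culture rate as mixed cultures divided by joints sampled, stratified by control status and anatomical site. We anticipate a sizeable residue, particularly in fetlocks and toes. Persistently high rates will prompt us to consider aspiration under sedation or directly after euthanasia.

**Attribution**

For each species, we will report the proportion of affected joints positive, the proportion of controls positive and the difference. A clear excess in affected joints will support a causal role, whereas similar proportions will be inconclusive. Individual diagnoses will rest chiefly on moderate or profuse pure growth of an established pathogen alongside lesions. Ambiguous joints will undergo histology.

**Limitations**

The preparation has had little validation, and mixed growth measures contamination only indirectly. Lame piglets often have several infected joints, so some controls may be true positives, which would narrow the differences.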